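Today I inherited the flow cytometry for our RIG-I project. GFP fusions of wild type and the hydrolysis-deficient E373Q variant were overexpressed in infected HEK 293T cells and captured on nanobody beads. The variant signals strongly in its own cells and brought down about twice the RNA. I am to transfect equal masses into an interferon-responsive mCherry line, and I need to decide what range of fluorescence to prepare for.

I should prepare for E373Q wells that look almost negative. Expecting half the wild-type activity assumes the mutant kept its viral cargo. Unable to release host RNA, it probably carries that instead. Its own strong signaling reflects host ligands that my reporter's wild-type sensor ignores.

I will gate against control-pulldown RNA, titrate wild-type RNA, and multiply the mutant's relative activity per mass by its relative yield per protein. A product far below one indicates lost ligand. Since displacement is inferred, I will also measure viral RNA in inputs and eluates.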